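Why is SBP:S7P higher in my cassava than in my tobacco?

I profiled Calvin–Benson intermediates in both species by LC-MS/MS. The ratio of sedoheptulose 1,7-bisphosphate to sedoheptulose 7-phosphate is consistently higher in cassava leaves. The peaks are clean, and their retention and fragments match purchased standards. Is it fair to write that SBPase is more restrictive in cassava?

People usually divide the calibrated totals, but that counts signal unrelated to photosynthesis. In cassava, an inactive pool or indistinguishable compound can roughly double apparent SBP despite perfect agreement with standards. Tobacco hasn't shown this, so it could account for your difference.

Run an hour-long ¹³CO₂ time course on both under growth conditions. Check that S7P labels strongly, and find each compound's unlabelled fraction, m₀, at the plateau after natural-abundance correction. Scale each amount by 1 − m₀ to approximate its active pool, then report raw and adjusted ratios. Otherwise, call the ratio unvalidated and stick to conclusions that hold with SBP left out.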